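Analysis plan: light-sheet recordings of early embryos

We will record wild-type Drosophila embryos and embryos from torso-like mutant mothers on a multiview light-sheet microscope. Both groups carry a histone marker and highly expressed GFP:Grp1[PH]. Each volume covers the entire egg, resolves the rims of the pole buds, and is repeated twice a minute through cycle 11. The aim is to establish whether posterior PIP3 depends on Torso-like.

Although the whole egg is visible, we will not score pole-to-trunk contrast. This probe can stay polar without Torso signaling, perhaps by binding other lipids, and so conceal a loss.

Instead, we will segment single buds, divide each one's mean raw membrane intensity by that of its nucleus-free cytoplasm, and average within embryos. Traces will span the 300 seconds leading to cycle 10 metaphase. The Mann–Whitney comparison of embryos is fixed at metaphase, because earlier volumes may show no deficit. That timing rests on little evidence, so a separate pilot will check it on this instrument.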